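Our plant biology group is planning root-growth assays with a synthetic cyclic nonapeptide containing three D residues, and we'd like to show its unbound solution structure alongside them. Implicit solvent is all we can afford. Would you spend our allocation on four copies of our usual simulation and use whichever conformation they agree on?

Spend it on four different protocols and pool them. Run Amber96 and Amber14SB under both replica exchange and simulated tempering, with GBN2 solvent for Amber14SB tempering and OBC elsewhere. For rings like yours, copies agree better than distinct protocols do and can all favor a non-native shape, so their agreement doesn't demonstrate convergence.

Cut the initial 10%, combine equally many 300 K frames per protocol, and align them. Cluster with HDBSCAN on the backbone principal components capturing 80% of the variance. Present the largest cluster's centroid, which is near-native for most peptides of this kind.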